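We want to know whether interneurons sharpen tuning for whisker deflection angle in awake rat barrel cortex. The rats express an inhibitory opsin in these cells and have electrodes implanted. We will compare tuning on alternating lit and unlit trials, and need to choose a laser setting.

The measured effect is T(on, s) − T(off, s), where T is tuning and s is cortical state. Excessive silencing, even during calibration, may leave s permanently bursty and unresponsive. Both terms then describe altered cortex, so alternating trials cannot recover the normal effect.

Calibration must therefore preserve s. Record unlit firing, burstiness, and whisker responses first. Raise brief pulses from dim, stopping at the first clear increase in spontaneous firing, since brightness alone does not measure suppression. The risk is unquantified and labs disagree, so recheck those baselines after calibration and at the end.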